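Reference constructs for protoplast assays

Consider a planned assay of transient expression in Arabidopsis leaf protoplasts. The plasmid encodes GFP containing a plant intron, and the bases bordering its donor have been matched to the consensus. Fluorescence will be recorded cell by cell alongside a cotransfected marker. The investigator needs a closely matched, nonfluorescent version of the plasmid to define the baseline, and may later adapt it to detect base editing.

Build the baseline construct with substitutions at both of the first two intron positions. A lone substitution is customary, but it can leave a supposed negative fluorescent. Plasmids carrying a mouse Vim intron with consensus flanks tolerate every such substitution in HEK293T and N2a cells. Whether plant introns are equally permissive is unsettled, so the possibility should be checked in the protoplasts themselves.

Introduce the parent, a single mutant and the double mutant into separate triplicate samples, with the marker and without editor. Include a sample receiving only marker. Compare the positive fraction and intensity at three days, provided the protoplasts remain healthy and the parent is bright. If both mutants fluoresce, review the gates and test for signal that is independent of splicing.

For later use as a sensor, favor a double mutant that a single edit converts into a fluorescent single mutant, and verify that product by cloning it directly.

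For the baseline, a single mutant is acceptable if it proves dark. When only the double mutant falls to background, use the double mutant.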